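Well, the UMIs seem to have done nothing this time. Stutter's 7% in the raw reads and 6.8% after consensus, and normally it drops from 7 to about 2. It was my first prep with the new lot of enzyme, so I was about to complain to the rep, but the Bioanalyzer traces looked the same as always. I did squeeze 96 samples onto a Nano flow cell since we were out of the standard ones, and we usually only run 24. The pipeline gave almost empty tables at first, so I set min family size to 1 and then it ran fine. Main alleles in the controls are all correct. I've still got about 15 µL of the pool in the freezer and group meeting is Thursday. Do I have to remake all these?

No, you almost certainly don't need to remake them. The libraries look fine and just need more reads. A Nano gives about 1 million reads against about 15 million on a standard MiSeq v2, so with four times the samples you had roughly a sixtieth of your usual depth. Most UMIs were probably seen once, which explains the empty tables. With the minimum family size at 1, each lone read becomes its own consensus, so the stutter passes straight through.

To confirm it today, plot family sizes beside those from a good run. You can also downsample that run to the same reads per sample and analyse it with a minimum of 1, which should bring its stutter back to nearly 7%. Hold off on the rep, since unchanged raw stutter gives you no reason to blame the enzyme.

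Then requantify the frozen pool, make a fresh dilution and resequence with your usual family size threshold restored. At a typical 4 nM and 5 µL per denaturation, you have enough for two or three loadings, or more if it's concentrated. Bear in mind that 96 samples on one standard flow cell still gives only a quarter of your normal depth, so downsample the old run to 25% before ordering. If that isn't enough, matching your usual depth takes about 60 million reads, and one NextSeq run with sufficient read length will probably cost less than four MiSeq runs. If you kept the individual libraries, you could instead repool the 24 most urgent. Only if stutter stays high in well-covered families would I compare enzyme lots.

For Thursday, show the main allele calls as provisional, along with the family size plot and the rerun plan. Leave out low-level variants, because these data are effectively uncorrected.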